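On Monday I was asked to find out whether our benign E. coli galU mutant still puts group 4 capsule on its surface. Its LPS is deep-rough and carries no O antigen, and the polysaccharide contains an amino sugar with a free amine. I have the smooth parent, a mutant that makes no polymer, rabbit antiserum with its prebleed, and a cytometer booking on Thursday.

A quick stain of live cells could have me calling this mutant bare when I had rinsed much of its capsule away. A bright parent would falsely reassure me, since its LPS-linked antigen stays attached.

My instinct is to keep aldehyde away from that amine to spare the epitope. Yet polyclonal binding can outlast fixation, and the amine is probably what allows the capsule to be cross-linked in place. So fixation has to precede every wash, which means starting on Wednesday.

I will harvest at OD600 0.5 with one soft spin, take the cells directly into plain PBS with 0.5% formalin at 2 × 10^7 per mL, and rotate them overnight at room temperature. On Thursday I will wash, stain, and subtract the secondary-only mean from each sample's mean.

I cannot assume that what works for one polymer works for ours. I will therefore stain part of each independent culture live, running the prebleed and polymer-free mutant under both treatments. Fixation stays if it gives a brighter, steadier signal with clean controls.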